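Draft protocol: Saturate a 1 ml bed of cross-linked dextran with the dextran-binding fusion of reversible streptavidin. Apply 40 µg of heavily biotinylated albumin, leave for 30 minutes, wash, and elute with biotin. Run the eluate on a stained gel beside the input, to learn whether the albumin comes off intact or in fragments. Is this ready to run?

Comments: This uses an oriented ligand in a bed of set size, an arrangement in which a gain per molecule can be outweighed by having fewer molecules. Probably because the anchors take up room, this resin holds about half as much albumin as densely amine-coupled agarose.

That shortfall may well be present, but it costs material only when the load approaches capacity. Density times albumins per tetramer gives about 500 µg here, over ten times your load. Doubling it would not change the size of any band. The protocol is ready.

1. Saturate the dextran and wash away free fusion.
2. Apply the 40 µg and allow 30 minutes.
3. Wash, then elute with biotin.
4. Compare the band positions in eluate and input.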